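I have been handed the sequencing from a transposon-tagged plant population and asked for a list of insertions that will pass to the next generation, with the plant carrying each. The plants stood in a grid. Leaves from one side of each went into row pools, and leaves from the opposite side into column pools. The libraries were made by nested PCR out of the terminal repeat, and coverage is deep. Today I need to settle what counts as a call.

My instinct is to ask for two junctions and a heterozygote's worth of reads. But each junction has its own repeat variant and flank, and a relative efficiency e becomes e^n after n cycles. At 0.89 over 40 cycles, about 1% remains. Real insertions will therefore lack ends, and there is no typical count.

What I can trust is that a given junction behaves similarly in different pools. Opposite leaves also mean that a somatic event should reach only one axis.

So I will put both ends on one coordinate, sum them, and keep one-ended sites. I will multiply each count by the mean pool total over its own pool's total, and set a low floor from background in unrelated pools. A site above that floor in exactly one row and one column gets called, even if the two counts differ tenfold. Single-axis sites are probably somatic.

I should plot row against column counts and measure the end bias in these libraries. Heritability remains an inference until I test progeny, including weak and one-ended calls.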